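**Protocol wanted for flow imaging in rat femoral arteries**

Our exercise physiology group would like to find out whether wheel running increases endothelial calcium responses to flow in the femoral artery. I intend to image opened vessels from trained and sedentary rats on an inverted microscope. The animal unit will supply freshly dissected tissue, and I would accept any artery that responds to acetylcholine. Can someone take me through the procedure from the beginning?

**Best answer**

The most important step comes before you receive the tissue. In rat carotids, euthanasia with the pentobarbital brand Pentoject all but wipes out flow-evoked endothelial calcium signals, despite washing. Most cells still respond to acetylcholine, which only tests its receptor and what follows, so your acceptance rule would let those arteries through. This is established for carotids, but treat it as possible in femorals, where it could hide a training effect.

Start from the carotid procedure:

1. Have the rats killed by approved CO₂ overdose. Euthatal at 200 mg/kg intraperitoneally also keeps the carotid response intact, but don't accept another brand as equivalent.
2. Make fresh saline containing, in mM, 145 NaCl, 4.7 KCl, 2 MOPS, 1.2 NaH₂PO₄, 5 glucose, 2 pyruvate, 0.02 EDTA, 1.17 MgCl₂ and 2 CaCl₂, at pH 7.4. Leaving out pyruvate costs about a quarter of the carotid peak, although adding it won't rescue Pentoject tissue.
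3. Pin the vessel open and incubate it for 30 minutes at 37 °C in 5 µM Cal-520/AM with 0.02% Pluronic F-127 and 0.35% DMSO.
4. Wash it and let it rest for 30 minutes at room temperature.
5. Place it endothelium down on 200 µm spacers in a chamber 1.5 cm wide.
6. Record at 10 Hz with flow at 1.5 ml/min, and again 20 minutes later.
7. Follow flow with 100 nM acetylcholine, and proceed when both work.

Failure of both stimuli calls for a look at damage and dye loading. When flow alone fails, check perfusion and pyruvate, move to CO₂ animals if you haven't already, and then examine shear and the preparation.

For your study, put "CO₂ overdose, no Pentoject" on the tissue request for both the runners and the sedentary rats.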